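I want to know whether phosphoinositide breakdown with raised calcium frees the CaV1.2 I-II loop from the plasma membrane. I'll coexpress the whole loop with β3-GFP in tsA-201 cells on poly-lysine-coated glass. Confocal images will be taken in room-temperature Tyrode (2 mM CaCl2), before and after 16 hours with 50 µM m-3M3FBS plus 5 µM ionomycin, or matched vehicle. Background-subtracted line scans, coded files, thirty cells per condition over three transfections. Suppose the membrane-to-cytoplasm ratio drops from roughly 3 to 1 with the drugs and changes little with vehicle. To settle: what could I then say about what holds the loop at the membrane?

Your treatment time needs setting beside the speed of the chemistry. Ionomycin at 5 µM raises calcium within seconds, and strong phospholipase C activation depletes PI(4,5)P2 within seconds to minutes. A released loop–β3-GFP complex would diffuse across the cell in tens of seconds. Sixteen hours is roughly a hundred times longer than the process needs.

Meanwhile, 2 mM external calcium is about twenty thousand times the resting cytosolic level, and the bath is effectively an unlimited supply. Culture medium would be much the same. The pumps spend ATP against a continuous leak while calcium-loaded mitochondria stop making it. Blebbing, calpain activation and loss of membrane integrity should follow within tens of minutes to hours, with 50 µM m-3M3FBS adding its own toxicity. By 16 hours, I would expect most cells to be dead, dying or detached, and those held by the poly-lysine to be badly damaged.

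That damage is easily large enough to explain your whole effect. A ratio of 1 is what you would get if the membrane lost its peripheral proteins generally. You are also watching β3 rather than the loop, so cleavage of either protein would release the fluorescence, whatever anchors the loop. Vehicle cells suffer none of the calcium overload and cannot separate these explanations from lipid-dependent release.

You could therefore say only that prolonged treatment abolishes the membrane enrichment of β3-GFP, probably through toxicity, which tells you essentially nothing about what holds the loop. Instead, follow the same cells over roughly the first 5–15 minutes, with a PI(4,5)P2 sensor, a lipid-anchored marker that should stay put and a dye-exclusion check, using parallel dishes as needed. Confirm release with a directly tagged loop. Prompt release in intact cells would support an attachment sensitive to phosphoinositide breakdown or calcium, and a recruitable lipid phosphatase such as pseudojanin would then test the lipids without raising calcium.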